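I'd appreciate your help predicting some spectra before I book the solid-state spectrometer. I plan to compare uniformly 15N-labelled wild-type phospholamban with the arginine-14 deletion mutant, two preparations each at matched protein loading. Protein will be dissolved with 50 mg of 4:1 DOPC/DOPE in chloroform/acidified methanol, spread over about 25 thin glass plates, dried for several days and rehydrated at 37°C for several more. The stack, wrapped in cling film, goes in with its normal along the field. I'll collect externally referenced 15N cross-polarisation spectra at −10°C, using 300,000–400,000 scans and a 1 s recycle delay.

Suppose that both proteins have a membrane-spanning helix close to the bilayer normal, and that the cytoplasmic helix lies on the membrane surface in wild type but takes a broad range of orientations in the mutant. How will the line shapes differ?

In aligned bilayers, the amide 15N shift reports helix orientation. Helices parallel to the field resonate near 200 ppm, those perpendicular to it near 70–80 ppm, and a spread of orientations fills the range from roughly 60 to 220 ppm, relative to liquid ammonia.

Poor alignment, or drying during the roughly four days of acquisition, would also spread the signals. However, DOPC/DOPE aligns readily on glass, both proteins receive the same handling, and each carries an internal check. A disordered stack would smear the transmembrane peak too, whereas a disordered cytoplasmic helix leaves it intact.

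Wild type should therefore show two main bands, one near 200 ppm from the membrane-spanning helix and one near 70–80 ppm from the surface helix. The mutant should retain the band near 200 ppm with similar width, while its cytoplasmic band becomes lower and broader, spreading into a powder-like pattern across the intervening shifts. Expect a residual hump near 70–80 ppm, where an amide powder pattern peaks. Any residues that remain mobile will cross-polarise weakly.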